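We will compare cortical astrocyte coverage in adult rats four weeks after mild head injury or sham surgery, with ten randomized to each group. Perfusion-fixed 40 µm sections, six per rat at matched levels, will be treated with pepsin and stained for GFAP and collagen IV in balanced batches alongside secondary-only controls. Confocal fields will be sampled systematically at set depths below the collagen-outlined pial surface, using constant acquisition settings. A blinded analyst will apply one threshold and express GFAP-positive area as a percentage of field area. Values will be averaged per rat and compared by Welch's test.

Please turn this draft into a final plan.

Your draft is already close to final. The step most likely to raise concern is pepsin, since too little leaves collagen IV masked in fixed adult brain and too much can erode tissue and weaken GFAP staining. Here, however, collagen only locates the pial surface, so modest variation in its brightness does not enter the measurement. Serious overdigestion should be visible as a damaged edge, and balanced batches spread milder variation across both groups. I see little reason for a separate digestion experiment.

Antibody may also label the middle of a 40 µm section less strongly than its faces. That could lower absolute coverage, but this thickness is routine for GFAP, and identical staining and acquisition make it an unlikely source of a false injury effect. Nor should the measurement run out of range. Cortical GFAP is fairly sparse beneath the glia limitans in sham rats, leaving ample room for an increase after mild injury. Sampling at set depths keeps that bright border from contributing unevenly, and thinning sufficient to displace whole layers seems unlikely, though not impossible.

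A fixed threshold will count more pixels when existing processes become brighter, so the result describes GFAP-positive coverage and cannot establish astrocyte number or complete cell territory. Secondary-only controls address nonspecific secondary binding and autofluorescence, while averaging per rat avoids treating fields as independent animals. More sections would probably add little against the variation between rats.

Proceed as drafted, with ten randomized rats per group perfused at four weeks and six matched sections each, pepsin-treated and stained in balanced batches with the controls. Acquire the systematic fields at the set subpial depths under constant settings, and have the blinded analyst apply the single threshold. Compare the per-rat means by Welch's test, reporting the difference in GFAP-positive area with its confidence interval.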